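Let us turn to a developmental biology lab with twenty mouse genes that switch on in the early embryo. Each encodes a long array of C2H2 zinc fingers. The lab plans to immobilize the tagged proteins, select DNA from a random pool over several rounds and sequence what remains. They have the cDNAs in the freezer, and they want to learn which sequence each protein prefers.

Whether a zinc-finger array yields any motif depends heavily on where the protein was made. For human arrays, expect success about half the time from wheat germ extract, roughly three times as often as from human cell lysate, with bacterial translation lower still. So translate these in wheat germ first, and save mammalian cells for the failures. Count reproducible motifs, because bright, correctly sized protein often selects nothing. Carrying this over to mouse is an extrapolation, which you can test by running matched constructs, including known binders, from both sources together.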